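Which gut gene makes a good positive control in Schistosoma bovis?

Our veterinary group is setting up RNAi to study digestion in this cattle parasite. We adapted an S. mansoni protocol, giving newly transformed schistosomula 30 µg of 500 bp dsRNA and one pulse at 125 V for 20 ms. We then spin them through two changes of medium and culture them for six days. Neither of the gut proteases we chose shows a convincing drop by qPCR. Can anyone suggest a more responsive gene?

Those two changes of medium take away nearly all the free dsRNA. Check whether your source protocol included them. If it simply emptied the cuvette into 1 ml of culture, its worms also spent days in about 30 µg/ml, which is an effective dose without any pulse.

In newly transformed S. mansoni, that soak does most of the work, probably because the gut takes in dsRNA almost at once. Expect pulsed and washed larvae to lose just 0–15% of a gut transcript and around half of a tegument transcript. Soaked larvae generally lose more than 75% of either. The evidence is narrow and labs do not all agree, so test this in S. bovis before changing genes.

1. Set up unpulsed cultures of about 400 larvae in 1 ml with 30 µg/ml dsRNA, and leave it there for six days. This is the change most likely to help.
2. Use Basch Medium 169 with 5% serum, since young S. mansoni survive poorly in RPMI. Extra dsRNA is unlikely to help and can be toxic, so never go above 90 µg/ml.
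3. From the same batch, add three comparison groups: pulsed and left in dsRNA, pulsed and washed, and pulsed before dsRNA is added. Give all four an irrelevant-dsRNA control. The washed group estimates delivery by the pulse alone.
4. Run qPCR with primers outside the dsRNA region, because residual template DNA can hide a real drop. Check untargeted transcripts and protease activity too, as the worms may look unchanged.
5. Choose the delivery method, then set replication. For fractional knockdown k, calculate d = −log2(1 − k). You need roughly 8(s/d)² + 2 independent batches for 80% power at two-sided 5% significance, with s being the standard deviation of paired ΔCt differences.

If soaking alone matches pulsing plus soaking, you can retire the cuvettes for this stage. Either of your current proteases may then prove a good positive control.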